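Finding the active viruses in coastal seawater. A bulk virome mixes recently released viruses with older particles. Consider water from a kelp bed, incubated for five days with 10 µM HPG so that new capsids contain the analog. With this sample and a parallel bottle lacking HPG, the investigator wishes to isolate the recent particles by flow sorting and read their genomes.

Detection is the main obstacle. The 15–30 minute click reaction familiar from cell work can leave objects as small as virions hidden in noise. A slow, anoxic reaction with dilute dye can raise their signal and reduce background, yet still yield DNA suitable for sequencing.

Concentrate the particles and wash them three times in 0.02 µm-filtered PBS on 100 kDa membranes. Using fresh, argon-purged reagents, assemble roughly 250 µL with 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, and sodium ascorbate and aminoguanidine at 25 mM apiece. Seal with little headspace and allow six hours at room temperature, protected from light. Oxygen exclusion keeps the catalyst working over this period.

After washing and SYBR Gold staining, hold at 4 °C and sort within 12 hours, gating against the control clicked alongside. Liquid nitrogen freezing, alkaline lysis and multiple displacement amplification follow.

Why background falls is unknown, and some waters need only 30 minutes. Try both times on unfamiliar samples, adopting the shorter only when it clearly resolves the labeled population.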